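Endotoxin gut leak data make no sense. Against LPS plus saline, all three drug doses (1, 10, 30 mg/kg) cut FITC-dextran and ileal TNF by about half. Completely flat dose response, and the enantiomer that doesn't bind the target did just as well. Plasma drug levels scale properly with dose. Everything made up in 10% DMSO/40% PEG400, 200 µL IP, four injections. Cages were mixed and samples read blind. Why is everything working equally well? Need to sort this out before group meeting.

My best bet is the vehicle, which every treated group received and the saline control didn't. Repeated DMSO/PEG400 injections can themselves reduce gut leak and ileal TNF, and each of yours delivers roughly 0.9 g/kg DMSO. PEG400 may also alter gut transit and FITC-dextran uptake.

1. To confirm this in your model, run LPS with saline, vehicle, drug in vehicle and enantiomer in vehicle, plus unchallenged controls, matching all four injections.
2. If vehicle alone lowers both readouts, it may leave too little disease to reveal a drug effect, even against a matched control. Reformulate without DMSO or PEG, trying 10 to 20% hydroxypropyl-beta-cyclodextrin or an oral methylcellulose suspension. Check the replacement against saline in LPS-treated mice too.
3. If both enantiomers beat vehicle, suspect a shared off-target effect already maximal at 1 mg/kg. Test 0.01 to 1 mg/kg, and check chiral purity and interconversion, since a little active enantiomer could suffice.

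At group meeting, say that exposure scales properly, but the vehicle could be either mimicking or masking efficacy.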